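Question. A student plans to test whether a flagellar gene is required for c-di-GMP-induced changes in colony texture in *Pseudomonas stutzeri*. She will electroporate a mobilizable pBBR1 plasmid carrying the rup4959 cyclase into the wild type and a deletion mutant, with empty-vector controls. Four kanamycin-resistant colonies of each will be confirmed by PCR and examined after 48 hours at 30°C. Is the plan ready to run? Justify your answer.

Model answer. The design treats evidence that a gene is present as evidence that it functions. These can come apart, since an altered construct may retain both its selectable marker and the stretch amplified by PCR. Two strains believed to differ at one locus may then also differ in what they received.

If the mutant's clones received an inactive cyclase, they would resemble their empty-vector controls, and the student would wrongly conclude that the response needs the flagellar gene. Her wild-type control would not expose this, because its clones come from separate transformation events.

The plan therefore needs revision. In *P. putida*, pBBR1 plasmids carrying rup4959 should be delivered by triparental mating, as rearrangement has been reported with electroporation and not with conjugation. The evidence is slight and the mechanism unknown, so for *P. stutzeri* this is grounds for precaution and checking.

She should mate each recipient with an *E. coli* donor and a pRK600 helper overnight on a filter, then plate on a medium shown to stop each parent alone. She should score at least 50 exconjugants per strain and record the proportion of each texture. If the mutant fails to respond, she should compare its plasmid with the original by digestion or sequencing, cure the strain, reintroduce the plasmid by mating and score 50 more. A uniformly restored response would implicate the earlier plasmid. Continued failure would point to the chromosome, and she should then complement the deletion.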